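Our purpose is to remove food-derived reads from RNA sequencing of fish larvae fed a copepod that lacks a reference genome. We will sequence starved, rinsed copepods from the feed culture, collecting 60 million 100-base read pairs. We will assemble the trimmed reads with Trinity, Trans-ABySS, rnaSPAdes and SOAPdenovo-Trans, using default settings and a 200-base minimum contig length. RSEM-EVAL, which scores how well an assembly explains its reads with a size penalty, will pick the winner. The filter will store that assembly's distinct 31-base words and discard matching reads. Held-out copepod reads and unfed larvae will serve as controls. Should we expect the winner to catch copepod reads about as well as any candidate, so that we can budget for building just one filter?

The score rewards explaining reads, while the filter needs only shared 31-base words, so the two could rank assemblies differently. My first concern is that the size penalty might favour a compact assembly that omits useful sequence. An unexplained read pair costs roughly as much as spelling out its 200 bases at random, and each assembled base costs about one such base. A 500-base contig therefore pays for itself with a handful of pairs. Even losing 50,000 marginal contigs with five pairs each would forfeit only 250,000 of 60 million pairs, or about 0.4%.

The penalty also discourages redundant isoforms and alleles, but these add few distinct words. A 100-base read contains 70 words, and one variant or sequencing error disrupts at most 31, leaving at least 39. At around 1% divergence, nearly every read should still match a collapsed version of its transcript.

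Could a fragmented assembly score poorly yet make a much better filter? It could catch reads that overhang its contigs and fail to align. However, the winner gets the same benefit, and nearly every read it aligns will also share a word with it. If it aligns around 90%, its catch should be higher still, leaving rivals only a few points to gain. Most reads come from abundant transcripts, and omitting one of those is heavily punished by the score. Differences should lie mainly among rare transcripts, which supply many words but few reads.

Finally, copepods being eaten may express somewhat different genes from starved ones. Abundant muscle, mitochondrial and ribosomal protein transcripts should be common to both, and all four assemblies start from the same reads, so any gap should affect them similarly. The held-out reads will measure capture directly, and the unfed larvae will show any loss of fish reads.

I think it very likely that the winner will catch copepod reads about as well as any candidate, probably within a percentage point or two. Budget for one filter and proceed.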